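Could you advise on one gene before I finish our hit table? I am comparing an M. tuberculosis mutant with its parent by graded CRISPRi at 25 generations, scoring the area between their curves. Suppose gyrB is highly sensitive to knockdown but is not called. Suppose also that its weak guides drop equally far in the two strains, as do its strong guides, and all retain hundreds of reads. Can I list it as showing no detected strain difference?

Look first at the raw weak guides side by side, which in your case agree between strains. Area can overlook an M. tuberculosis gene that is already very sensitive, becomes more so in the mutant and shows no dose response. Your gene is certainly sensitive, but its depletion matches at both ends of the strength range. With hundreds of reads remaining, that agreement is not caused by counts running out. The measurements contain no gap for area to overlook, so enter gyrB as a non-hit and finish your table.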